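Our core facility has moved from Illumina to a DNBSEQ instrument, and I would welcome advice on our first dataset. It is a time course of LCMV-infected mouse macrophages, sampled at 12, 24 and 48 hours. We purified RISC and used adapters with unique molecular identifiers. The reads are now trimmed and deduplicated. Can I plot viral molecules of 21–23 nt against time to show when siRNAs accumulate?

Plot two curves, because that window contains two kinds of RNA on any sequencer. Besides possible siRNAs, it catches the longer members of an abundant, mostly 20-nt family from LCMV 5′ ends. These carry a non-templated G and seem largely Dicer-independent. They are real molecules that copurify with RISC, so neither purification nor deduplication eliminates them.

Realign to mouse and full-length viral segments with soft clipping, keeping each multimapper once. Accept up to three clipped bases and size reads by their full length. At both ends of L and S, label reads beginning with the extra G, which is recorded as a trailing C for reverse alignments. Check whether your reference already has it. Keep all other end-derived reads, as probable siRNAs are concentrated among them.

For each time point, plot labeled and unlabeled 21–23-nt molecules per million host miRNA molecules, and tabulate their sum. The split is an unvalidated precaution that may misplace some siRNAs, so see whether it changes your trend. Describe the unlabeled reads as candidates unless both strands peak near 22 nt.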